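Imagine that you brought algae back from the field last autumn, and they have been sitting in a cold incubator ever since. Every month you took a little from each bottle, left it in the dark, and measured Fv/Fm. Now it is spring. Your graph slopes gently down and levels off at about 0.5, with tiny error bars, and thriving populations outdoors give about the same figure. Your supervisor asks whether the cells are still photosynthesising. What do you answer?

A specialist would notice that every point on your graph came from cells in the dark. In all those months, you never asked them to work under continuous light. Your ratio tells you how efficient the remaining fluorescent photosystem II could be, and it can sit at 0.5 when no electron transport is measurable. Those error bars just show that the bottles agree. So today your answer is, "They still show variable fluorescence."

To say more, you need a rapid light curve. Begin with your usual dark period, always the same and never under five minutes, and take Fv/Fm as (Fm − Fo)/Fm. Now leave that sample in place and raise the light in stages. Nine stages of twenty seconds is a reasonable start, provided the brightest would saturate fresh cells.

At each irradiance, E, you get a fluorescence level, F, and a flash maximum, Fm′. Your yield is (Fm′ − F)/Fm′. Multiply that by E, then by one half, because we assume the photosystems split the light evenly. You now have relative electron transport, or rETR.

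Here is the deciding question: is there any? If so, fit rETR = E/(aE² + bE + c). The maximum is 1/(b + 2√(ac)), which you compare with your starting value if you have one. If not, make sure the machine behaves with a filtered blank and active algae, and write "undetectable". You may claim activity, or compare photophysiology between treatments, only where you measured transport.

Then go to the microscope. Count cells with and without pigment, and look for collapsed cells and chytrids, remembering that well-coloured cells can fail the curve too.

Does failing mean they are dead? They might be dormant, so give them good conditions and repeat the curves for at least a week. We don't know how widespread this mismatch is among algae. Next autumn, check yours by running curves from the first day, weekly to begin with.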